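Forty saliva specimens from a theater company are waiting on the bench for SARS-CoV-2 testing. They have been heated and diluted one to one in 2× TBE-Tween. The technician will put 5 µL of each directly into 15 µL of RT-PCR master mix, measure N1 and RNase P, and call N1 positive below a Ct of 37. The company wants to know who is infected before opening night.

Unextracted saliva brings its particulates with it, and these appear to inhibit RT-PCR. Resuspending them can therefore raise Ct, and a five-cycle delay would turn a positive at 33 into a negative at 38. Because particles sink, give each tube at least five undisturbed minutes and withdraw supernatant alone.

Interference can persist, erasing N1 while sparing RNase P, so a suspicious negative still needs a swab. The benefit has not appeared everywhere, so confirm it by running spiked negative salivas both shaken and settled.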